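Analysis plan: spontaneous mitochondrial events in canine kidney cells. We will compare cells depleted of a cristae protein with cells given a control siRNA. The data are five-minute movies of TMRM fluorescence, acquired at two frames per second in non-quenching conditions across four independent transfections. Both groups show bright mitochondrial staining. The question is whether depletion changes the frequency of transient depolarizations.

Event counts can mislead when pH flashes stand in for depolarizations, because the pH response can fail while voltage drops continue. These movies record TMRM, which reports potential itself, so ordinary counting answers the question.

We will count abrupt, reversible losses exceeding baseline noise in mitochondria that remain in focus, scoring each synchronous region once. Events per cell per minute, including zeros, will be compared with transfection as the replicate.

Reports on these events vary between laboratories, so the analyst should check detections against raw movies from both groups.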